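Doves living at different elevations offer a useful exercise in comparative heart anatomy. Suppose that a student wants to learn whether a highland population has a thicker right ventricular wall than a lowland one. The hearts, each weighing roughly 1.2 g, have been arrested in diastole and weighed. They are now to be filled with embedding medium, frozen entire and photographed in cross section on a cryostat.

A beginner's first instinct is to give each ventricle the volume it held in life. Yet a wall that tolerates liquid medium may fail as that medium freezes, apparently because the contents enlarge while the muscle stops stretching. As little as one stroke volume can rupture the right wall, the very structure under study.

The remedy is to fill just enough to mark out the cavities. For heart mass M in grams, the dose per ventricle is half the predicted stroke volume, or (0.175 × M^1.05)/2 mL. These doves need about 0.11 mL, roughly one third of an end-diastolic estimate.

The best proportion remains uncertain, so expendable hearts are frozen and examined first. Tearing calls for a smaller proportion, whereas collapse prompts a search for leaks. Both populations are then treated identically.

Hearts are aligned lengthwise and cut transversely at 500 micrometre intervals. In undamaged specimens, ten readings per free wall are averaged at each of the two most apical levels showing the right atrioventricular valve, then divided by equivalent section diameter. The result compares populations without claiming to recover living thickness.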